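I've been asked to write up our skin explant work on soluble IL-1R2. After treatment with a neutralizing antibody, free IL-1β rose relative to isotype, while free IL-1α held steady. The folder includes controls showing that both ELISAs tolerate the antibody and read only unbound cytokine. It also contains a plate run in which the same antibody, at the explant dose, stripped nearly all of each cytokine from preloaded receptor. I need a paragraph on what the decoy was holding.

My default is to read each rise as a sign of what was bound. That goes wrong when an antibody frees one ligand but leaves the other on the receptor, since the rise reflects both the pool and the fraction released. A steady IL-1α level would tell me nothing if IL-1α never came off.

Does that worry apply? The plate run began with loaded receptor, covered both cytokines, and used our antibody at our dose. Both came off almost completely. That answers the question, and the ELISA controls are already done, so I have no extra experiment to request.

I'll make the ordinary comparison of treated and isotype explants for each cytokine. I won't convert the IL-1β increase into an absolute pool size, because living explants keep making and removing cytokine.

My paragraph will read: "The increase in free IL-1β supports its sequestration by IL-1R2. Free IL-1α was unchanged, consistent with a small bound pool or rapid clearance after release."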